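The enzyme KPC-2 has a pocket that grips a charged group on the antibiotics it destroys. Phosphate probably slips into that pocket, and ordinary buffer supplies enough to compete. Inhibitors tested in phosphate consequently look weaker than they are.

In boronate chromatography, which measures sugar attached to proteins, salt is supplied to assist capture. Standard amounts can also retain acidic protein bearing no sugar, perhaps by damping electrical repulsion. Both readouts partly report on a major component of the medium.

**Exercise**

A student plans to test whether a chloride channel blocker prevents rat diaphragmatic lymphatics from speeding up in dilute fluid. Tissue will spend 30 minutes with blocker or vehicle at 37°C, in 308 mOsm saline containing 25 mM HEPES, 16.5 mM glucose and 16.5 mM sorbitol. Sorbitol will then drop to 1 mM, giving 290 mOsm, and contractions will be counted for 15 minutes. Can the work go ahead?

**Solution**

Sorbitol corresponds to the phosphate and the salt, being plentiful and assumed harmless. In this tissue, 16.5 mM lowers frequency by about 20% within 10 minutes at unchanged osmolarity. The switch therefore withdraws a depressant as it dilutes the bath, probably exaggerating the acceleration. A blocker that abolished the true osmotic response might appear only partly effective, and normalising to baseline would not help.

Since the design needs a removable solute, substitute mannitol at the same concentrations. It keeps frequency steady for only about 20 minutes, so pretreatment must take place in glucose-only saline. High glucose can depress lymphatics as well: first compare the intended levels with about 5 mM, then validate the mannitol control with glucose non-suppressive throughout. After pretreatment, maintain blocker or vehicle, record 5 minutes in 16.5 mM mannitol, and switch to 1 mM for the remaining 15, counting minute by minute.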